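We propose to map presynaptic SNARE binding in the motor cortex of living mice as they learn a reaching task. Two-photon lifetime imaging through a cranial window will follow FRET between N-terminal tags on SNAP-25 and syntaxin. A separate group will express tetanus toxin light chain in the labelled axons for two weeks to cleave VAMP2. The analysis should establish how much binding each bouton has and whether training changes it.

These data arise when an acceptor sits close enough to a donor to shorten its lifetime, which requires neither a complete SNARE complex nor a working synapse. In dissociated cortical neurons, a day or two of VAMP2 cleavage removes shaft FRET but leaves boutons about 12–16% bound. Whether that holds in living brain, or after two weeks, has not been established, so we will allow for it and measure it.

We will add donor-only mice, imaged at comparable depths, and calculate binding as each bouton's fitted bound fraction minus the mean in donor-only boutons. Subtracting the silenced group could remove real binding.

Silenced and unsilenced axons will be compared at matched acceptor expression. Silenced shafts should reach the donor-only level. If unsilenced shafts are already near it, we will verify cleavage by immunostaining afterwards.

If silenced boutons match donor-only boutons, we will report no detectable remainder. Otherwise, we will report toxin-resistant FRET, without assigning it a composition or equating it with readiness to release. Training effects will be expressed as changes in binding above the donor-only zero.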